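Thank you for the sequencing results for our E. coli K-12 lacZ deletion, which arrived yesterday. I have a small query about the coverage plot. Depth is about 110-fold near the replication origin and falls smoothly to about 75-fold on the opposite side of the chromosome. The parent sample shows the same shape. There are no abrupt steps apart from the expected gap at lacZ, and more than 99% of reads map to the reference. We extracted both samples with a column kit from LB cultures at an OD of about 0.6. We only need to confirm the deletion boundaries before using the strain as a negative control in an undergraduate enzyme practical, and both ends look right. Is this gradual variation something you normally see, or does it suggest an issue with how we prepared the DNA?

Yes, that gradient is normal and doesn't suggest a problem with your DNA preparation. At an OD of 0.6 in LB, the cells are actively replicating their chromosomes, so they carry more copies of regions near the origin than near the terminus. Your ratio of about 1.5 is unremarkable, and the matching parent profile fits that explanation.

Even 75-fold coverage is ample for confirming the deletion. With the expected gap at lacZ and both boundaries correct, you can use the strain as your negative control without repeating anything.

For the practical, freeze a glycerol stock of this verified clone and streak it fresh for each class. If you ever want flatter coverage, extract DNA from a stationary-phase culture.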